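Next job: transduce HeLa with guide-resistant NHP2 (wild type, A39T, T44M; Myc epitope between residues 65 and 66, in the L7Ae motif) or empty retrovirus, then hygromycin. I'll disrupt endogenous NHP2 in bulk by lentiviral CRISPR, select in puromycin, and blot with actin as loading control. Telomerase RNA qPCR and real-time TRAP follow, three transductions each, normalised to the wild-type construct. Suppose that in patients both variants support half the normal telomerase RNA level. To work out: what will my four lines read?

I'm relying on tagged wild type behaving like native NHP2. Epitope tagging usually works because the tag hangs from a flexible end or tolerant loop. Here, ten largely polar and acidic residues go inside a compact L7Ae fold, around the start of its conserved RNA-binding helix. That is very likely to disrupt folding or assembly into the H/ACA particle with NOP10, dyskerin and RNA. To reveal a twofold variant effect, the reference must retain substantial function, and all three constructs carry the same damage.

Endogenous NHP2 would hide this throughout hygromycin selection. After CRISPR, telomerase RNA would lose its protection and ribosome production would suffer too. Because NHP2 is essential, I'd then expect the bulk populations to become enriched for unedited cells and functional in-frame alleles. Neither a Myc band nor even actin would demonstrate rescue.

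So I expect all four lines to look much like empty vector, with poor growth and low telomerase RNA and TRAP activity relative to unedited cells, possibly rebounding as escapers take over. Normalised to tagged wild type, they would read roughly 1, 1, 1 and 1, noisily, instead of 1, 0.5, 0.5 and low. That would say nothing about the patients' variants. I'd rebuild the constructs untagged or with an N-terminal tag, and first confirm that wild type restores growth and telomerase RNA to near non-targeting-guide levels, with endogenous NHP2 loss verified.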